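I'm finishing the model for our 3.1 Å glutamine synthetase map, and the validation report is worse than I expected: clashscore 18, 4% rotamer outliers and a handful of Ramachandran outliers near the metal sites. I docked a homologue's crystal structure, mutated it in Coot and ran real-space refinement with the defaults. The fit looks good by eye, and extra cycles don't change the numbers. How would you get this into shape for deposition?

Most likely the model is stuck in a local minimum inherited from the homologue, which more default cycles won't escape. I'd rebuild one subunit in ISOLDE with its neighbours present. Let it settle into the map, then go through every residue, checking rotamers, peptide flips and register, especially around insertions and deletions. If much is wrong, restart from an AlphaFold model. Coot with Ramachandran restraints also works, but takes longer.

Treat the metal sites separately, because missing coordination restraints can distort the backbone. Confirm the ions against your buffer, remove inherited ligands and waters that lack density, and restrain metal-oxygen distances to about 2.1 Å for magnesium or 2.2 Å for manganese. Keep any outlier that the density clearly supports.

Expand by symmetry, add hydrogens and run phenix.real_space_refine with NCS constraints and the rebuilt model as reference. ISOLDE's "isolde write phenixRsrInput" command prepares suitable settings. If geometry deteriorates, lower the map weight, or try Servalcat with the half-maps.

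If clashes cluster between subunits, check the symmetry expansion and pixel size. An error of 1 to 2% strains a large oligomer, and you can spot it by fitting the crystal structure at several voxel sizes.

Aim for a clashscore below about 5, rotamer outliers under 1% and over 96% Ramachandran favoured, with little loss of map correlation, then run the wwPDB validation server.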